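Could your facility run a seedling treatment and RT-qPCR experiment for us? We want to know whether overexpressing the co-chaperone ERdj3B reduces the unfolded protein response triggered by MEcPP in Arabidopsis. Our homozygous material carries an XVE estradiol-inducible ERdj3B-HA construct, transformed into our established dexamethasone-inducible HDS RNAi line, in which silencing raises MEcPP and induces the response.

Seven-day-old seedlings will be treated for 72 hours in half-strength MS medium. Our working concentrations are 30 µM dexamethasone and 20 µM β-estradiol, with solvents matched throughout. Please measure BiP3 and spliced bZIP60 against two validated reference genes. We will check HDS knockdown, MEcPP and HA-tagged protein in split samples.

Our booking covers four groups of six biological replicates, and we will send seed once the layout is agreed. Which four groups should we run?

The result you hope for is lower BiP3 and spliced bZIP60 when estradiol is added to dexamethasone. My first thought is to run vehicle, each steroid alone and both together in your new line. In that layout, though, every seedling with induced ERdj3B has also received estradiol, so I need to consider what else the steroid could do over 72 hours.

It could interfere with the dexamethasone switch and weaken silencing, or alter the supply of MEcPP. Your HDS and MEcPP measurements would reveal either. Dexamethasone is unlikely to activate XVE, and your HA blots would show that, as well as leaky expression or silencing of the new construct. None of these needs its own group.

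However, estradiol is hydrophobic, and at 20 µM some will probably collect in membranes, including the ER, while some is likely to be modified by the plant's detoxification enzymes. It could thus change ER stress or its signalling downstream of MEcPP. I would not expect a large effect, but if one occurred, knockdown would look right, MEcPP would be high, the tagged protein would be present, and we would wrongly credit ERdj3B. An estradiol-only group would hardly help, because unstressed seedlings have so little BiP3 and spliced bZIP60 to suppress.

Your parental RNAi line can test this directly, since it mounts the same response without the ERdj3B construct. Making room for it means giving up the groups without dexamethasone. We could then measure a proportional reduction, but not how close it comes to the unstressed baseline. I think that is the better trade, as induction is already established and your question is whether it is reduced. Comparing treatments within each line also allows for some difference in silencing strength between them.

I would therefore run the parental line with dexamethasone, the parental line with both steroids, the ERdj3B line with dexamethasone, and the ERdj3B line with both. I am fairly confident this is the best use of the booking. The evidence for your hypothesis would be a significantly larger proportional fall with estradiol in the ERdj3B line than in the parent, with MEcPP staying high. Please send seed of both lines.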